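When you measure how red light changes intracellular nitric oxide (NO) with the dye DAF-FM, you might expect a rise in any clear buffer, with the cells' fuel affecting only its size. In fact, the fuel determines whether the signal rises, stays flat or falls.

With 8 mM pyruvate, the usual expectation holds, and fluorescence is about 15% above unexposed controls immediately after exposure. Without substrate, light produces no detectable change. With 8 mM succinate, light lowers the signal by about 20% an hour after exposure, easing to about 10% at six hours. The baseline shifts too. Compared with pyruvate, unexposed cells give about a third of the signal without substrate and about a sixth with succinate.

This pattern holds for hTERT-RPE retinal pigment epithelial cells in Dulbecco's phosphate-buffered saline (DPBS) with 5 µM DAF-FM diacetate, exposed to 635 nm light at 800 µW/cm² for 60 minutes (2.88 J/cm²). Whether it extends to other cells, wavelengths, doses or NO assays isn't established.

One possible reason is where electrons enter the respiratory chain, since pyruvate mainly supplies complex I through NADH, whereas succinate feeds complex II. However, differences in cell health, dye loading or dye chemistry could also explain the pattern, so the succinate decrease might not reflect NO itself. Either way, fuels are not interchangeable in this assay.

Include 8 mM sodium pyruvate in your DPBS exposure buffer by default, because it supports a rise where plain DPBS and succinate do not. How it compares with glucose, complete medium or other pyruvate concentrations isn't established.

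Start by comparing exposed wells with foil-covered wells in the same buffer on the same plate. Examine raw fluorescence alongside percent change, because a low baseline makes a small shift look large. The comparison is working if covered replicates agree closely within each buffer and any light effect stands clear of their scatter in the raw values.

Before committing to a buffer, run pyruvate, no substrate and your intended fuel on one plate, both exposed and covered. For each buffer, include cell-free wells with free DAF-FM, because the diacetate needs cellular esterases to become responsive. Read the plate immediately after exposure and again an hour later.

If light causes a similar shift without cells, or your conclusion depends on the signal being NO itself, confirm it with an independent NO assay. If no buffer gives a rise, check your dye loading and light dose. If your intended fuel gives a rise that requires cells, keep that fuel. If only pyruvate does, use pyruvate.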